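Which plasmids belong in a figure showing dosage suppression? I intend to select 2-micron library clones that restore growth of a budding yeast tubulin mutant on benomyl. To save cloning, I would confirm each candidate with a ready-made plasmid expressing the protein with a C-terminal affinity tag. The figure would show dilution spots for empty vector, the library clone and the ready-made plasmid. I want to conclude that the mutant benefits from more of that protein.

Add the full-length, untagged gene, cloned with its own promoter and 3′ UTR in the library vector. Put all four on the same plates, and take comparable rescue by this construct as support for your conclusion.

Your two positives may share a hidden change. When a library fragment cuts off a gene's 3′ end, translation can continue into the vector, and an unrelated tag can have the same effect as that accidental tail. For Sgv1 in H3K36R yeast on caffeine, either gives rescue that the wild-type gene does not. That warrants checking other tagged hits.

Also sequence both ends of each insert. Translate any frame crossing into the vector until it stops, and list the lost and added residues. A gene wholly inside the insert has no junction problem, and a clipped one may still prove to be an ordinary suppressor.

Don't discard a candidate whose untagged clone fails. Rebuild the library variant and a full-length version with an unrelated tail, using the same promoter and 3′ UTR. If both rescue, attribute suppression to the altered terminus and label the figure with those alleles.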